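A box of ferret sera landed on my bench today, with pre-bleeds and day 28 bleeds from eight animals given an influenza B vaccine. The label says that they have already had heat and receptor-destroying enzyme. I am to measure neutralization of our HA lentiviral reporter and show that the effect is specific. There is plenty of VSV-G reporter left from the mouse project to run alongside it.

What worked for mice may not transfer. Ferret serum can suppress VSV-G entry despite those treatments, and I could mistake that for bad samples. I'll request a reporter bearing RdPro, the modified RD114 envelope, as my first choice. Its record is short, so I'll compare both controls on several bleed pairs under my assay conditions, including the strongest serum concentration. After subtracting background, I want roughly 100% of the no-serum signal throughout, within replicate noise and without a slope. If VSV-G sags while RdPro holds and pre-bleeds spare HA, I'll trust the titers.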